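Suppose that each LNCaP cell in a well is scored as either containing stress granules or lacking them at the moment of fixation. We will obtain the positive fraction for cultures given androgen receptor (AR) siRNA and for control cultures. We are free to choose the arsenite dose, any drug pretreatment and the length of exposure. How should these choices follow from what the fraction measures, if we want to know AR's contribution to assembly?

Sample while granules are still appearing under mild stress, using 24 hours of enzalutamide, initially 10 µM, followed by 20 µM arsenite.

To see why, let F(t) be the control fraction positive at time t. If knockdown simply postponed assembly by d, its fraction would be F(t − d), and the gap would be F(t) − F(t − d). That gap is large while F climbs and approaches zero once both curves flatten. The real gap appears at 30 and 60 minutes and fades by 75, so fix wells at all three times and stain for G3BP1 with YB-1. It also disappears above about 100 µM arsenite, leaving high doses useful only as positive controls.

Mild arsenite alone gives no rising curve, which is why the antagonist is needed. Verify this with vehicle and single-treatment wells.

The subtraction cannot identify the cause, and the known lag rests on one siRNA. Require an independent siRNA and unchanged major granule protein levels before crediting AR. Then interpret a gap that returns to zero as postponed assembly.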